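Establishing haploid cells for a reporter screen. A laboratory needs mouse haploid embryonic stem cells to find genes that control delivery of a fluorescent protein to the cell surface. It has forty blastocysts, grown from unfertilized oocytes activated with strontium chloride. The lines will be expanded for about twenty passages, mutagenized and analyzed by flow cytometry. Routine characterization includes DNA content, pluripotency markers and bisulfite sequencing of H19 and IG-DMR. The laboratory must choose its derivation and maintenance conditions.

Culture conditions need special care when a haploid line carries a sperm genome and must retain paternal methylation, as in semi-cloning. Conventional 2i erases those marks, and they also fade in serum when a Src inhibitor replaces the MEK inhibitor. Such lines are kept in the Src inhibitor, CHIR99021 and LIF throughout, with serum withdrawn after one or two passages.

Here, the blastocysts came from activated, unfertilized oocytes. Their genome is maternal, so H19 and IG-DMR are expected to be unmethylated from the outset. There is no paternal methylation to preserve, and the screen does not require the cells to support development. Conventional 2i/LIF is appropriate.

1. Prepare the laboratory's established mouse derivation medium with 1 µM PD0325901, 3 µM CHIR99021 and 1,000 U/mL LIF.
2. Remove the zonae with acid Tyrode's solution, wash the blastocysts, and plate them individually on inactivated fibroblast feeders.
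3. Allow about five to seven days for outgrowth, then dissociate each outgrowth and replate it on fresh feeders.
4. Expand in 2i/LIF, passaging every two or three days.
5. Once there are enough cells, stain with Hoechst 33342 and sort the 1C population, using diploid cells as a reference. Avoid the 2C peak, which mixes haploid cells in G2 with diploid cells in G1.
6. Repeat sorting every few passages, because haploid cultures spontaneously become diploid.
7. Confirm pluripotency markers, chromosome content and freedom from mycoplasma, and freeze early stocks.
8. Introduce the reporter, verify its surface signal, and sort again shortly before mutagenesis so that recessive mutations are exposed.

Low methylation at the two regions is the normal result for these cells and gives no reason to change medium or discard a line. Maternal imprints elsewhere may erode in 2i, so any hit involving an imprinted gene should be confirmed in another cell type. Choose lines for stable haploidy, healthy growth and a clear reporter signal.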